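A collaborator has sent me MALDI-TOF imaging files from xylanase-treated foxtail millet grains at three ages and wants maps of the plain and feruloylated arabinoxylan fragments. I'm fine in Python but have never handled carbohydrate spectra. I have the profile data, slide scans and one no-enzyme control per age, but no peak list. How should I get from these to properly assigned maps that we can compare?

I would calculate a target list, check it against the mean spectra and controls, then map integrated peak areas as ratios. First ask your collaborator for imzML exports, the matrix, polarity and any added salt, and whether the ages shared a slide.

1. Build the list. In positive mode, expect sodium adducts at 132.0423n + 18.0106 + 22.9892 for n pentoses, roughly 3 to 12. Add 176.0473 per feruloyl, 42.0106 per acetyl and 15.9739 for potassium replacing sodium. Four and five pentoses give 569.17 and 701.21 plain, or 745.22 and 877.26 feruloylated.

2. Load the data with pyimzML, register the scans using landmarks in scikit-image, and draw tissue masks.

3. Subtract baselines and recalibrate on the strong plain series. Inspect mean spectra by age and tissue, so that localised peaks aren't diluted away.

4. Accept peaks that match within about 30 to 50 ppm for reflector data, belong to a ladder, and are absent or much weaker without enzyme. Ladders spaced by 162.05 are hexose oligomers.

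5. Check overlaps. Monoacetylated fragments at 743.22 and 875.26 have M+2 isotope peaks, about 9% and 12% of the parent, that ordinary TOF cannot separate from 745 and 877. These can swamp the feruloylated peaks in young wheat grain. Millet may differ, so look for 743 and 875 at each age. Subtract their contributions or fit isotope envelopes with scipy.optimize.nnls, or changing acetylation could masquerade as feruloylation. If little remains, mark that map as uncertain and ask for new sections, ideally of all ages, digested with xylanase plus an acetylxylan esterase that spares ferulate. This should remove 743 and 875 and leave the true feruloylated peaks.

6. Integrate each peak per pixel, using consistent windows matched to peak width. Make total-ion-normalised maps for orientation, then divide each fragment by the summed arabinoxylan signal for comparison. Mask pixels where that sum is near noise, and share colour scales across ages.

7. Summarise by tissue within each grain. Grains are the replicates, so one per age supports only a descriptive comparison.

Label maps by composition, such as Pent4Fer1, because arabinose and xylose have identical masses. Glucuronic acid adds 176.032, almost the same as feruloyl, so request MS/MS or a feruloyl esterase control for key peaks. The maps show relative amounts of enzyme-released fragments, and claims about total content will need chemical analysis.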